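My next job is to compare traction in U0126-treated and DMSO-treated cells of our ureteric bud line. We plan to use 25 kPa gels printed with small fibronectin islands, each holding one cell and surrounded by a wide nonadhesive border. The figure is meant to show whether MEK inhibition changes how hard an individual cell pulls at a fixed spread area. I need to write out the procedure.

This line, drug and stiffness make me think about coverage. In sheets, U0126-treated cells pull less than controls at about 80% confluence and more at 100%, because control traction is nearly threefold lower in the closed state while treated traction stays level. A general statement about sheets would need both groups at both coverages.

My cells, though, will sit one to an island. They cannot touch or close a gap, and the claim is about individual cells. There is no second confluence to measure, whatever causes the pattern in sheets. The ordinary two-group comparison fits.

1. I'll pattern one batch of gels with a single island size and shape, then seed from one passage and rinse away unattached cells.
2. I'll assign gels at random to U0126 or matching DMSO, keeping the medium, spreading time and exposure the same.
3. I'll set the inclusion rule beforehand: one nucleus, one fully occupied island, and no bridge to a neighbor. I'll record how many cells each group loses to that rule.
4. I'll image cells and beads at controlled temperature, alternating between groups, then detach the cells and take the relaxed bead images.
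5. With the file names coded, I'll reconstruct traction using the same settings throughout and calculate root mean square traction over each cell's footprint.
6. I'll repeat with independent cultures and calculate the treated-minus-control difference within each, so that many cells from one dish don't count as many experiments.
7. I'll plot absolute values and give the mean difference with its confidence interval.

The legend will describe single cells on islands of the stated area on 25 kPa gels. I'll order the patterns and go ahead with two groups.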